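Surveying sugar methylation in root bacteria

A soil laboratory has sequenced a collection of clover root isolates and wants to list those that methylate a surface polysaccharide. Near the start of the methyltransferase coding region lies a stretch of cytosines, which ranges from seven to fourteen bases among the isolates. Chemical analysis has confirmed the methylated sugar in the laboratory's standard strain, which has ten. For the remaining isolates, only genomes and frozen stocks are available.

Such variation arises when DNA strands slip during replication, adding or dropping bases. Changes of three preserve the reading frame, so it is tempting to score them as active. Yet they also add or delete an amino acid, which can disable an enzyme. How often this happens is unknown, as the evidence rests on one transferase.

Score frame and function separately. For each length n, calculate d = n − 10. Predict ON when d is zero and the gene otherwise matches the standard. Predict OFF when d is not divisible by three, since this frameshift comes early. Leave seven and thirteen unresolved, and omit them from the list of methylating isolates for now. With A isolates ON and U unresolved among N, the predicted active fraction spans A/N to (A + U)/N.

To settle either length, analyse several independent isolates alongside standard and frameshifted controls, confirming tract length and polysaccharide production in each culture. Consistent methylation makes that length ON, and consistent absence makes it OFF. Mixed results call for examining other pathway genes.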